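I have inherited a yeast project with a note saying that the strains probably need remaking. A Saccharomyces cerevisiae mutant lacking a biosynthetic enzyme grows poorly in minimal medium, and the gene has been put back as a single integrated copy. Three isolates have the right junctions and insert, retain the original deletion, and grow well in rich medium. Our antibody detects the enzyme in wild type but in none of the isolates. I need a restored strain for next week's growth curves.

Before remaking anything, I should ask how much enzyme growth requires. A small fraction of the normal amount may supply enough product, while my blot has only shown that it can see the normal amount. Discarding these isolates could mean throwing away three working strains.

I will keep them on the strength of their genotypes and commit to reporting all three. After washing the cells, I will start them in minimal medium at matched densities beside wild type and the mutant, on three separate days. At a preselected time before wild type plateaus, I will take fold changes in density and calculate (restored − mutant)/(wild type − mutant). Values consistently near one will mean rescue, with or without a band.

Separately, I will dilute wild-type extract into mutant extract to find where the signal disappears.

I do not know this enzyme's threshold, so rescue is a possibility that the curves must test. If they look normal, I will write that growth was restored and protein was below detection.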